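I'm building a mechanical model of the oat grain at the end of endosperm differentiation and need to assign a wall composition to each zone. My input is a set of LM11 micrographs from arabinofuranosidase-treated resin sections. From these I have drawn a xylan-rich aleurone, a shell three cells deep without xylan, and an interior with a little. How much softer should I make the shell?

Your xylan-free shell is probably a labeling artifact, so remap it before assigning stiffness. Those layers stay dark after arabinofuranosidase but label strongly after alkali, likely through deacetylation. Swell adjacent sections in 2 M urea for 30 minutes, rinse, and try 0.1 M NaOH for 30–60 minutes at room temperature, tuning for plateau signal with intact sections. Wash until neutral, block, repeat LM11 labeling and compare at matched settings. Redraw your zones from these images, and obtain amounts and stiffness independently, because fluorescence measures neither.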